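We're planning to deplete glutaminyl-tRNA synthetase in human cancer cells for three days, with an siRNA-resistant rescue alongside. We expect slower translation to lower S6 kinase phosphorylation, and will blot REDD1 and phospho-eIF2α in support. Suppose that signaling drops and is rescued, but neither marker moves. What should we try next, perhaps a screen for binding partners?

Most people would ask about off-target effects, which your rescue would address.

I'd look instead at judging a process by what remains on hand. A tally can stay flat at very different throughputs, provided that additions balance losses. Counts of tick larvae on a treated mouse can hold steady while some finish feeding and drop off, because newly visible ones replace them.

REDD1 is your tally, balancing synthesis against breakdown, while phospho-eIF2α watches only one way of inhibiting translation. For reasons still unresolved, both can remain normal when this depletion leaves only about 30% of protein synthesis. You could abandon a hypothesis that you haven't yet tested.

Before screening, measure two-hour [³⁵S]methionine/cysteine incorporation on day three in each knockdown, the rescue and non-targeting controls. If it falls, titrate cycloheximide around the same deficit for three full days, replenishing daily, and repeat with lactimidomycin. Report both total S6 kinase and its phosphorylated fraction. If the inhibitors mimic knockdown, reduced translation could be responsible. Otherwise, pursue both a non-translational function and selective loss of a regulator.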